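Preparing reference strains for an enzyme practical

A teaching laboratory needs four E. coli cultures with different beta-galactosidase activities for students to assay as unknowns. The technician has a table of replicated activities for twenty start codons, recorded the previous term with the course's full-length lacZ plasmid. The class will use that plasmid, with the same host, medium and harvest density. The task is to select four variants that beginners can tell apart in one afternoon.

Before using a table of start strengths, compare the gene that was measured with the gene to be expressed. When they differ, values may shift severalfold and change order, even if everything upstream is preserved. The coding region can influence folding around the start and may contain other initiation sites. The remedy in that circumstance is to randomize the start of the intended gene and screen for the required output.

Here the table describes the same lacZ construct under the same conditions, and it records the very activity that students will measure. Ordinary selection from the table is appropriate.

1. Choose four entries separated by roughly threefold steps, or as evenly as the range allows. Their differences should comfortably exceed replicate scatter, and the lowest should be well above the blank.
2. Retrieve or construct the variants and verify them by sequencing.
3. Grow three cultures of each according to the course protocol. Include the host with an empty vector to establish background, and record the optical density at 600 nm.
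4. Permeabilize a measured volume of cells, add ONPG and incubate at the specified temperature. Stop with sodium carbonate when the mixture is pale yellow, noting the elapsed time.
5. Pellet the debris and read the supernatant at 420 nm against a reagent blank. Calculate Miller units as 1000 × A420 / (t × V × OD600), where t is the reaction time in minutes and V is the culture volume assayed in milliliters.
6. Adjust sample volumes so that every reaction stays within the linear range and finishes during the lesson. Freeze coded stocks for the class.

This rehearsal is the normal preparation for any practical, and no fresh codon screen is required. The table remains suitable for later classes as long as the construct and growth conditions are retained.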